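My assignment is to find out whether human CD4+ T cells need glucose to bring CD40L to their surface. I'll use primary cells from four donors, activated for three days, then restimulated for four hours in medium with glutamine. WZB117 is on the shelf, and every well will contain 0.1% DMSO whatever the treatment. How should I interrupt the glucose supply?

Solvent effects are the usual objection, but equal DMSO throughout takes care of that comparison. What bothers me is that I might equate "lost with the inhibitor" with "done by its target". That fails whenever the inhibitor also acts on something else that sustains the response. I remember that a blocker of amyloid cluster formation on fibrils also inactivates clusters that formed independently in solution, making fibrils seem responsible for both kinds.

Here the other source of support would be respiration, which glutamine can fuel. If the drug weakens it and CD40L suffers, I'll report a glucose requirement that is exaggerated, or perhaps absent altogether.

Picking the lowest effective, nonlethal dose won't protect me. In activated human CD4+ cells, WZB117 can start lowering respiration at 1 µM, probably by an off-target action, while glycolysis persists to some degree until nearly 100 µM. The picture isn't consistent across labs, so I'll measure both rates together.

I'll take baselines in glucose-free flux medium with glutamine, inject vehicle or six doses spanning 1–100 µM, and record for 25 minutes. Next come glucose at 1 g/L and 2-deoxyglucose at 4.5 g/L, to identify glycolytic acidification. I'll require strong inhibition of that, with respiration and viability inside the vehicle range. If no dose manages it, as seems likely, I'll compare CD40L after glucose withdrawal and add-back.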